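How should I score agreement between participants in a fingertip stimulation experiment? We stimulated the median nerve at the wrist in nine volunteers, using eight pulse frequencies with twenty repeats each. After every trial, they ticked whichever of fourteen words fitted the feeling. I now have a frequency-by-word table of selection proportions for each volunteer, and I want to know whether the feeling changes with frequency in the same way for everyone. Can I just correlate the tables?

That could badly understate agreement. One volunteer may go from "knocking" to "humming" exactly where another goes from "throbbing" to "fizzing." Their changes occupy different columns, even after you subtract each word's baseline.

Compare frequencies within each volunteer first. For every pair of frequencies, square the differences in word proportions, sum over words, and take the square root. This gives 28 distances per volunteer, excluding self-comparisons. Correlate these lists for every pair of volunteers and report the mean Pearson's r. A high value means they find the same frequencies relatively alike, though their actual sensations may differ.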